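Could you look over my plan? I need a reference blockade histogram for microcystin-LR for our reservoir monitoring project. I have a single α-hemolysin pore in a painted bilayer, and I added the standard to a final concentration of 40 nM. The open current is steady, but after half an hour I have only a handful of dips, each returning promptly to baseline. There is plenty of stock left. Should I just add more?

Yes, add more. Sparse microcystin events can call for dilution when the pore is wild-type aerolysin in 4 M KCl. That pore captures these peptides efficiently and holds them so long that excess analyte produces two-level blockades that often fail to clear. It needs about 50 nM MC-LR, or at most 25 nM MC-LY or MC-LW, with about 160 mV for those hydrophobic congeners.

Your pore is α-hemolysin, for which micromolar loading is normal. It also sits open between dips, so it is simply waiting for molecules.

1. Raise MC-LR to about 1 µM, mix, and record at the same voltage.
2. Check that events become more frequent and still return to baseline. Adjust through a short concentration series, since the best loading depends on your pore and electrolyte.
3. Collect over 500 events across at least three pores, recording a blank for each new pore.
4. Calculate each blockade as 100 × (I₀ − I)/I₀, where I₀ is open current and I is blocked current, and fit a Gaussian to obtain your reference peak.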